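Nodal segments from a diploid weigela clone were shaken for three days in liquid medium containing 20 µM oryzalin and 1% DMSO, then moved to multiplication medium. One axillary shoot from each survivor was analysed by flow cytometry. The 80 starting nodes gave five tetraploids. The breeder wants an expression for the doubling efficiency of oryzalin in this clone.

Let b be the probability that a node yields a tetraploid after this handling without oryzalin. The obvious estimate, 5/80, assumes that b is zero. Yet shaking in liquid with solvent can yield tetraploids and mixoploids by itself, even in axillary shoots from diploid stock.

Let d be the net change caused by adding the drug. The treated yield is then p = b + d, so d = p − b.

One measurement cannot fix two unknowns. A yield near 6% fits b = 0 with d = 6%, and fits b = 6% with d = 0 equally well. Evidence on b is too thin to supply a standard value.

Therefore, repeat the treatment alongside equally many drug-free nodes, matching DMSO, shaking, duration and subculturing. Screen both groups identically for ploidy, since survival counts cannot estimate b. Subtract the yields per starting node, attach a confidence interval, and apply Fisher's exact test.

Until p is shown to exceed b, report that tetraploids were recovered but that oryzalin's contribution is unknown.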